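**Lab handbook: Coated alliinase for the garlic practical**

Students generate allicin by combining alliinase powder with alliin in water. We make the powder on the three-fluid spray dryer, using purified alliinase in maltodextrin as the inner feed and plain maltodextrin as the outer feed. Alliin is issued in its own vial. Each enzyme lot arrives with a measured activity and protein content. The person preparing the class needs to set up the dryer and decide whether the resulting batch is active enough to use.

1. Read both feed recipes before connecting them. When alliin and alliinase share a droplet, alliin belongs inside and enzyme outside, because alliin probably diffuses into the slowly drying core and reacts with any active enzyme there. Here alliin never enters the dryer, so none can be consumed early.
2. Leave the enzyme on the inner line as usual. With only carrier in the other feed, there are no reactants to keep apart.
3. Start with 3% maltodextrin in each feed, 2.5 mL/min per line, a 120 °C inlet, and an outlet at or below 50 °C. Alliinase generally keeps nearly all its activity when dried gently in this carrier, whereas mannitol can cost about half.
4. Assay dissolved powder and reserved feed with fresh alliin at equal enzyme protein concentrations. The ratio of their initial rates gives the activity retained. A low ratio indicates enzyme damage, so inspect the temperatures and feed handling.
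5. Weigh out portions according to measured activity, so that every group receives enough enzyme. Seal them with desiccant, because moisture shortens the powder's shelf life.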